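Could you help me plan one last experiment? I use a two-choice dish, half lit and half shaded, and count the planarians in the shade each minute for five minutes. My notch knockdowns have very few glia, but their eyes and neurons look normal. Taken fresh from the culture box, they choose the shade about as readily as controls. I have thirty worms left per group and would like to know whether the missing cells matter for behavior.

Rested worms can conceal this defect, so test yours before and after sustained stimulation. Take baseline counts, then shake both groups continuously for 20 minutes at 50 to 100 rpm, with an LED lamp 25 to 30 centimeters overhead and no warming. Don't substitute a brief jolt. Recount immediately, including every worm. Subtract the controls' change in shaded fraction from the knockdowns' change, and look for a negative value. The evidence is limited and comes from gradients, so first check that spare controls still choose shade after this treatment.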